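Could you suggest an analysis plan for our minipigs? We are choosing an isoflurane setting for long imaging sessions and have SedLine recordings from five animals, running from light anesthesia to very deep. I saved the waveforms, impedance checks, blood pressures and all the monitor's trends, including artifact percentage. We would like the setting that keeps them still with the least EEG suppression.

Most people would first drop the high-artifact epochs and average the rest. That could make an excessive dose look acceptable, because in dogs SedLine sometimes labels heavily suppressed EEG as artifact without movement. Heavy suppression can also pass almost unflagged. Flagging seems stronger with sevoflurane than with isoflurane or propofol, for unknown reasons, but the canine evidence is limited and may not transfer to pigs.

Begin by viewing raw EEG, suppression ratio and muscle activity beside artifact for each pig, including deep periods that look clean. Retain nearly flat stretches with quiet muscles and acceptable impedance as probable suppression, and look up the dose and blood pressure. Strong muscle activity points to movement, while bad impedance points to an electrode.

Next, score the waveform yourself as 100 × suppressed time / total time, and compare that with the monitor. If flags clear when continuous EEG resumes and nobody has touched the leads, suppression was probably being flagged.

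Finally, summarize by pig and setting, report the minutes removed, and see whether exclusion changes your preferred setting.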